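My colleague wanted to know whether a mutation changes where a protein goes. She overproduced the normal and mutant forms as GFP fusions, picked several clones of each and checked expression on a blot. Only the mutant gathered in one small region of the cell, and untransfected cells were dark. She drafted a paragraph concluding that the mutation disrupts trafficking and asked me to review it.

A bright patch forms when a fusion arrives quickly or leaves slowly, and either half of the fusion can contribute. Many GFP variants stick weakly to themselves. A mutation might raise local concentration just enough for that stickiness to matter, creating a patch that the untagged mutant would never form.

Her controls miss this possibility. The blot measures whole-cell abundance, the dark cells establish background, and every clone has the same tag. Her normal fusion may simply stay too dilute locally to be trapped.

My main request is that she repeat the pair with an unrelated monomeric fluorescent protein. She should preserve the promoter, linker and fusion site, match expression, and check that the normal protein still works. She can then compare (patch − background)/(neighboring region − background) across all four constructs.

A difference beyond clone variation under both tags would justify trafficking experiments. If the tags disagree, a small epitope tag can help decide between them. I cannot say how likely an artifact is, but for now her paragraph should claim only that this GFP fusion accumulates.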